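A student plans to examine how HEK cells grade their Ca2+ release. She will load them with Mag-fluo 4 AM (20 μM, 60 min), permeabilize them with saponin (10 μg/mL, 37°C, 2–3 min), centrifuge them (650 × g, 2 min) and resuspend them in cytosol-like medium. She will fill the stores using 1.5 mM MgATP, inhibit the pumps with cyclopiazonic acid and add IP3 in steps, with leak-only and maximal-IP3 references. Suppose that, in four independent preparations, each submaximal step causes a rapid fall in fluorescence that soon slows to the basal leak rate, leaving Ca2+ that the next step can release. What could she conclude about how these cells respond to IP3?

With the pumps inhibited, a return to the basal leak rate cannot reflect reuptake balancing release. IP3-evoked efflux must have largely stopped, and the next step shows that releasable Ca2+ remained and that the dye could still report its loss.

If the interpretation nevertheless proved wrong, the step hidden from both references would be permeabilization, which they share. Saponin and centrifugation might divide the endoplasmic reticulum into fragments that empty independently. Fragmentation alone would not be enough, however, because any fragment with active receptors would keep draining, and differences in receptor number would mainly change its speed. Repeated rapid falls followed by basal leak would require extensive fragmentation into compartments with widely different IP3 thresholds. Brief exposure to 10 µg/mL saponin acts mainly on the cholesterol-rich plasma membrane, largely sparing the cholesterol-poor reticulum, and 650 × g pellets cells without homogenizing them. Some structural change is possible, but it is unlikely to create the whole pattern.

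Loss of IP3 through metabolism could also end a response. To explain these traces, though, most of each addition would have to disappear during the brief release phase. In a washed, diluted cell suspension, breakdown is more likely to take minutes or longer, so it is a poor explanation for prompt termination at every step.

She can conclude that these permeabilized HEK cells show quantal, or incremental, Ca2+ release. Each submaximal IP3 concentration rapidly releases part of the IP3-sensitive store, after which release subsides while responsiveness to a higher concentration is retained. This grading does not require reuptake and is not explained by exhaustion of the whole store or complete desensitization of all the receptors. The traces establish that behaviour, while leaving open how the receptors terminate release at each step.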